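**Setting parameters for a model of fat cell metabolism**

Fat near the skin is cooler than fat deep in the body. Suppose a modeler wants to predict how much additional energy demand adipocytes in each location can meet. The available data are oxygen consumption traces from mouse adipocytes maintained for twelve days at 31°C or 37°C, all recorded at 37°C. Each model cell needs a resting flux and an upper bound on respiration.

An upper bound should be measured at the temperature being modeled. Copying the existing FCCP peaks may give both model cells the same ceiling, because the higher maximum that cool-adapted adipocytes show against controls at 31°C can disappear at 37°C. Their resting flux remains about two and a half times that of controls either way. The model would then predict that cool fat has little room for extra demand, on the strength of measurements from warmed cells.

Obtain the parameters by assaying each culture at both temperatures. For every well, subtract the rate remaining after rotenone and antimycin from the initial rate and the FCCP peak, then divide by DNA content. These values give the resting flux and upper bound, and their difference is the reserve. Use the adapted cells' 31°C values for cool fat and the controls' 37°C values for deep fat. To isolate the effect of adaptation itself, compare cultures at a shared assay temperature.

Until those data exist, mark the cool ceiling as unknown. This behavior is documented only in cultured mouse cells, so predictions for tissue need separate validation.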